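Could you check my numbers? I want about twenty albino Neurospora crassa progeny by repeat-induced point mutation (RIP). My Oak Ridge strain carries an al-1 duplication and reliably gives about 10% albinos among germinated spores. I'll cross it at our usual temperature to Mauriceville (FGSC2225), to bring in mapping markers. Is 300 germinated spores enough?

Poor germination would be the common worry, but you're counting after that loss. I did pause over the mapping partner, since trusted stocks can import hidden abnormalities. Some wheat deletion lines, for example, keep an unseen chromosome fragment that puts markers in the wrong place.

Mauriceville's abnormality is that it performs very little RIP, probably because of mutant rid, even with a proficient mate. Its genome gains about 5 mutations per cycle instead of about 135. To cut your yield, though, that deficiency would have to affect the nucleus carrying the duplication. RIP acts before nuclear fusion, and your duplication sits in the parent with proven activity.

So use the ordinary calculation. Expect about thirty albinos, a reasonable margin over twenty, and go ahead with 300.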